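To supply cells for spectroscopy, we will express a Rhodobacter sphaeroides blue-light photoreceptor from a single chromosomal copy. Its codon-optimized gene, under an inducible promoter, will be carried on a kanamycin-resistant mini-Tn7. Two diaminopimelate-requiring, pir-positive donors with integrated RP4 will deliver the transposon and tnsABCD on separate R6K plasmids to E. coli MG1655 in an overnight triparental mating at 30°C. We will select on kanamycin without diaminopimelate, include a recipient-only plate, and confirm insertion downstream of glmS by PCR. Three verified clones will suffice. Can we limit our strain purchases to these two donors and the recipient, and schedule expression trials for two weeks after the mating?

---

Will mini-Tn7 work in this recipient? MG1655 has the attachment site downstream of glmS, and insertion there leaves the gene intact. Can the delivery plasmids persist? R6K needs pir, which MG1655 lacks. Can donors survive selection? They cannot grow without diaminopimelate, even if they carry kanamycin resistance. The recipient-only plate covers spontaneous resistance, and PCR confirms the insertion.

Do the donors deliver anything besides the plasmids? They can. Integrated RP4 can mobilize donor chromosome, and some versions carry a Mu prophage that can enter an E. coli recipient. A glmS PCR would not reveal either event. Does that matter here? Transfer of pir should be rare beside ordinary transposition. Mu depends on the donor, and Mu-free strains that fit this description exist, such as MFDpir. The aim is also protein for spectroscopy, with three independent clones available. A stray insertion elsewhere is unlikely to alter the protein's spectrum.

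Does the photoreceptor need something the host cannot make? The familiar Rhodobacter sphaeroides BLUF and LOV proteins bind flavins, which E. coli supplies. Photoactive yellow protein would need an added chromophore, but nothing here points to that protein. Could expression harm the cells during construction? One inducible copy makes that unlikely. It may give a modest yield, but the expression trials will measure that. Is another host needed for induction? A T7 promoter would require its polymerase, but I have no reason to assume that you chose one.

Is two weeks enough? Mating takes a night, and selection takes a day or two. Restreaking and PCR take about three more days. That leaves time to repeat the mating once, and three clones is a small demand on this system.

I am fairly confident that the plan will work. Buy only the two donors and the recipient, choosing a Mu-free donor background when you order, and schedule the expression trials for two weeks after the mating.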